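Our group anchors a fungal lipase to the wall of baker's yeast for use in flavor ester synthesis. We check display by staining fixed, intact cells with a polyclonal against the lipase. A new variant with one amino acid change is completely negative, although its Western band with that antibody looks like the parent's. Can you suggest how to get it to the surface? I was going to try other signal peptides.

Find out whether it is already there before recloning. In bacterial autotransporters, one substitution can leave a protein exported, active and visible on Westerns while abolishing polyclonal staining. The likely reason is a changed fold that buries epitopes until denaturation. The evidence is slim and comes from bacteria, so test the possibility in your yeast.

First, put a small epitope tag in parent and variant, distant from the substitution, and confirm that expression is unaffected. Co-stain intact cells for tag and lipase in one strain, with untagged and nonsecreted controls. Cells that stain only for the tag are displaying lipase that your serum misses.

Then treat unfixed cells with proteinase K, stop the enzyme and blot against untreated cells. Titrate dose and time for yeast so that surface parent lipase is removed while a protease-sensitive protein inside the secretory pathway survives.

New signal peptides become worth trying if the variant lacks surface tag, is absent from the medium and is digested only after permeabilization. If the assays disagree, its location remains unsettled.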